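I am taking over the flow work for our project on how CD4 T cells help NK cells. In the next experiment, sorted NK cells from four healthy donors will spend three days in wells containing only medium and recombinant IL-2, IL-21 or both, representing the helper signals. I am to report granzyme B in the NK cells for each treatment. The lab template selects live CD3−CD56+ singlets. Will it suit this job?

The mention of T-cell help makes me think about the CD3 gate. When NK cells are cultured in contact with activated CD4 T cells, a fraction acquire CD3 from them and many stain dimly for CD4. That is when excluding CD3 throws out real NK cells, and when I would label them beforehand.

But what is actually in these wells? They hold sorted NK cells, medium and recombinant proteins. The help comes from a vial, so there are no T cells to touch and no source of CD3 to pick up. These are NK cells cultured alone, for which the conventional gate holds.

On day three I'll harvest, apply the viability dye, and stain for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark. Then I'll wash, fix, permeabilise and stain for granzyme B. I'll use the template as it stands and report median granzyme B fluorescence in live CD3−CD56+ singlets, comparing the treatments within each donor.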